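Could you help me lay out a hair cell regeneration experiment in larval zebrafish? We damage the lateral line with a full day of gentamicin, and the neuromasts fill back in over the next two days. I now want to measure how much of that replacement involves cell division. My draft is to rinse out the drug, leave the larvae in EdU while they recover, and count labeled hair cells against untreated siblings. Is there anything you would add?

Move the EdU forward so that it goes in with the gentamicin. Hair cells start dying early in the treatment, and proliferation peaks some 12 to 21 hours after acute injury. Many precursors have therefore probably completed S phase by your rinse, and their progeny will stay unlabeled. Since untreated fish gain labeled cells through growth, your draft could make the groups look alike despite good regeneration.

At 4 days post fertilization, give 200 µM gentamicin plus 500 µM EdU for 24 hours, with siblings in EdU alone. Fix some of each at washout and keep the others in plain medium for 48 hours. Stain for EdU, otoferlin and nuclei, count double-positive cells through confocal stacks of matching neuromasts, and average per larva.

Also subtract each group's mean hair cell count at washout from its final counts, which measures replacement independently of EdU. If cells return without extra label, question the timing first. Evidence for the failure of late labeling is thin, and you can check it by running your draft as an additional arm.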